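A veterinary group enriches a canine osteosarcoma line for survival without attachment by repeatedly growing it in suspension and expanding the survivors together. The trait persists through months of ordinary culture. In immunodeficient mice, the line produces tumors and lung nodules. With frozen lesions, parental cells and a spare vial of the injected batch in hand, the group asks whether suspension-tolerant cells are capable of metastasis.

Find an inherited marker for the selected cells, and compare their share of the injected batch with their share of each lesion. The reason follows from how lesions arise.

Enrichment leaves a selected fraction p and a parental-like fraction 1 − p. A steady mixture gives a steady phenotype, so persistence cannot show that p equals one. Suppose these populations expand in a lesion by factors a and b. Its tumor cell count is proportional to pa + (1 − p)b, and its selected share is

f = pa / [pa + (1 − p)b].

Size reveals only the sum, which can be large even when a is zero. Measuring both shares separates the contributions:

a/b = [f/(1 − f)] / [p/(1 − p)].

To obtain p and f, look for distinct DNA-content peaks, using normal dog lymphocytes as the diploid reference and mouse tissue to locate host nuclei. Count only canine tumor nuclei. Because ploidy can change, confirm ancestry against copy-number profiles of the sorted peaks.

Assign each nodule to the populations it contains. A ratio below one shows a disadvantage in this mixture and host, while growth alone requires a separate test with purified cells.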